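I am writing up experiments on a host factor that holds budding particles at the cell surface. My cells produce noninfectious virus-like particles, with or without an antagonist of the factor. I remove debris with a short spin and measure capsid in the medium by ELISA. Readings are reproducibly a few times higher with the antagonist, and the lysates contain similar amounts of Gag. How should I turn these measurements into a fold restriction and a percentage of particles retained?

Readings like yours arise from two sources, capsid inside released particles and capsid free in the medium. The ELISA adds them together. Tethering reduces the first but need not affect the second, so most antigen from restricted cells may be soluble. An apparent effect of five- to eightfold can then hide a particle effect of roughly twenty- to fortyfold. Neither reproducibility nor matched expression rules this out.

For now, report a fold change in supernatant antigen, adding that the particle effect is probably at least as large. Do not derive a percentage retained from it. Evidence from different groups is mixed, and there is no standard multiplier, so test your own cultures as follows.

1. Set aside some clarified medium from each condition as the input.
2. Centrifuge equal volumes of the rest for three hours at 23,000 g. Ultracentrifugation through 20% sucrose is an alternative with less soluble carryover.
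3. Measure capsid in the input, the resuspended pellet and the liquid above it. Convert concentrations to amounts and make sure that the fractions account for the input. Losing part of the tiny restricted pellet would inflate your answer.
4. Work out f, the pellet amount divided by the input amount, for each condition.
5. Report the ratio of pellet antigen with antagonist to that without, adjusted for cellular Gag. Before adjustment, it equals your unfractionated ratio × f(with antagonist) / f(without antagonist). If the two fractions are similar, your original assay was adequate.
6. Immunoblot serial dilutions of the pellet made with antagonist, and find the dilution whose capsid band matches the restricted pellet. Look for processing differences too, because many ELISAs respond poorly to uncleaved Gag.

In the paper, note that pellet antigen reflects particle number only if particles contain comparable amounts of Gag. Also explain that your design measures only the restriction that this antagonist relieves.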